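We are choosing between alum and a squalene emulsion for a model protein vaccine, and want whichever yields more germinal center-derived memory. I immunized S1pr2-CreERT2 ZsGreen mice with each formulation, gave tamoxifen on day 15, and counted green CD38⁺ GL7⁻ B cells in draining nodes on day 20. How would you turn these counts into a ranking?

Your counts arise from two sources, because this driver labels germinal center cells and also activated cells that become memory directly, even late. The latter may contribute half. Switched-cell gates discard genuine output, while bait gates can concentrate contaminants. Repeat with Vav-tTA and Col1a1-tetO-H2B-mCherry added, giving doxycycline on days 12–18 so division dilutes mCherry. Rank by numbers of mCherry-low green memory cells, using each mouse's germinal center cells as the low reference. Experience varies between labs, and extrafollicular proliferation also dilutes mCherry, so verify heavier mutation in low cells under both adjuvants.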